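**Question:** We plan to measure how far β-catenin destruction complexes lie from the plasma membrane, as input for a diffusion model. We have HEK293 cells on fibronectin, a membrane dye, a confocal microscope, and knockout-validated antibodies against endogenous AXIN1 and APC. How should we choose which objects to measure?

**Best answer:** Antibody specificity is the usual worry, but your knockout validation covers that. Consider instead that you are mapping proteins in a line established with viral genes. Their products stay in the cell and can relocate host proteins, which good antibodies then faithfully report in the wrong place.

In HEK293, adenoviral E1B-55k can collect endogenous AXIN1, APC, DVL2 and tankyrase into a perinuclear aggregate, typically one per cell and 1–4 µm wide. Measuring every double-positive object would pull your model's complexes toward the nucleus.

Labs differ on how visible these bodies are, so check yours by co-staining E1B-55k. Segment that channel in three dimensions and fill enclosed holes, since it forms a shell around the other proteins. Report distances separately for objects overlapping the mask, and treat the rest as candidate complexes. Don't reject anything just for being perinuclear. Before fitting the model, repeat the measurement after E1B-55k knockdown with two independent siRNAs, and in a line with intact WNT signaling that lacks the protein.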